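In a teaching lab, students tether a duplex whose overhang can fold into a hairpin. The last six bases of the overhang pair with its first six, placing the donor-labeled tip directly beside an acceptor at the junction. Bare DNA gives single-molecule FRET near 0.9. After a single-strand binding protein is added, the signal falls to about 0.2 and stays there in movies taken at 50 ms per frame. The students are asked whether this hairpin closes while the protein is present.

FRET reports only the separation of the two dyes, through E = 1/[1 + (r/R0)^6], where r is that separation and R0 is the Förster radius.

**Question 1. When can a persistently low signal conceal a folded overhang?**

It can do so when the fold leaves the tip far from the acceptor. If a protein-bound overhang might bend toward an unknown place on the duplex, a junction dye could be too far along the helix or on the wrong face. One would then compare acceptors at the junction and roughly four and eight base pairs inside before claiming stable extension.

**Question 2. Do these students need additional acceptor positions?**

They do not. They are asking about one defined hairpin, whose base pairing puts the tip next to the existing acceptor. It cannot close without bringing the dyes together, and the bare DNA shows that closure gives a strong signal. Low FRET from a working dye pair therefore means that this hairpin is open, just as the usual reading suggests.

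**Question 3. How should they analyze the movies and word the answer?**

They should correct the intensities for background, crosstalk and unequal detection, then calculate efficiency as acceptor intensity divided by total intensity. They should confirm that each acceptor is still active, for instance by exciting it directly, because a bleached dye also gives low FRET. Next they should take the closed level from bare DNA and the open level from the bound sample, and set a threshold between them, near 0.55. They should then inspect a few hundred individual traces for crossings, since a histogram can bury rare closures, and report the fraction of molecules that cross and the time spent closed.

If none cross, they can conclude that the hairpin stays open in the presence of protein, apart from any closures too brief to detect with 50 ms frames.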